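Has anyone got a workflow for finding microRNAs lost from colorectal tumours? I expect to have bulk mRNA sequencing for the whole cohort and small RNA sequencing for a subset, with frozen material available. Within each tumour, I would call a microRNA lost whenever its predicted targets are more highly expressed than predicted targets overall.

**Best answer:** Don't make loss calls from that score. In mouse tissue microarrays, raised targets fail to distinguish detectably scarcer microRNAs from those with unshifted targets, whereas lowered targets mark more plentiful ones on average, outside heart. This remains to be established for sequenced tumours, where the same behaviour would give you false losses.

Start with your doubly sequenced subset. Sort microRNA families into raised, lowered and unshifted groups by their conserved TargetScan targets. Compare each shifted group's measured abundance with the unshifted group's, with confidence intervals. If only the lowered group differs, being more abundant, use the score just to suggest active families. A reproducibly scarcer raised group earns use as a hint. Wide intervals or no differences mean turning to RT-PCR.

**Comment:** Do we know why targets would be high if the microRNA isn't low?

**Reply:** The cause is unresolved. In mice, those genes have long, GC-poor 3′ untranslated regions, so their own properties might explain it. They also often belong to microRNAs specific to other tissues, so the measurements might be missing real scarcity. Either way, call a loss only after measuring the microRNA in tumour and matched normal colon.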